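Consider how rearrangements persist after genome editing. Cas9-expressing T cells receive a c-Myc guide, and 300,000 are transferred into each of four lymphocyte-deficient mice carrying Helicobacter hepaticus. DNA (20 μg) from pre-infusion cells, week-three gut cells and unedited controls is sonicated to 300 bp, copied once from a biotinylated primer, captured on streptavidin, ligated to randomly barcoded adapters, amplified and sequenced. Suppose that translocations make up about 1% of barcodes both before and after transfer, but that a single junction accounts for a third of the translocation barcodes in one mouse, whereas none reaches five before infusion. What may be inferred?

Repair of a Cas9 break can join it to many different partners, with variable sequence at the join. An exact junction therefore serves as a lineage mark, and finding it many times suggests that one cell left many descendants.

Could the repeats instead be PCR copies of one molecule? The order of the steps settles this. Each genomic fragment is copied once and receives a random barcode before amplification, so its PCR products share that barcode and are counted once. Sequencing errors can create a few spurious barcodes, but they would not plausibly give one junction a third of the total. The pre-infusion library underwent the same processing, and no junction there reached five barcodes. There is also ample starting material, since 20 μg represents roughly three million diploid mouse cells. The many barcodes thus represent separate genomic molecules from many cells.

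The cause of that growth is a separate question. At about 1%, the infusion contained roughly a few thousand translocation-bearing cells per mouse. T cells proliferate extensively and unevenly in lymphocyte-deficient hosts, particularly when they recognize gut bacteria such as Helicobacter. A translocation can therefore be carried along in a strongly responding clone without providing any advantage itself. The steady overall frequency gives no sign of a general advantage or disadvantage.

Provided the unedited controls show negligible background, we may infer that translocation-bearing cells persisted for three weeks at about their starting frequency, and that in one mouse a clone carrying one translocation expanded substantially, reaching roughly 0.3% of all barcodes. This is real clonal expansion, although it does not show that the rearrangement drove the growth or made the cells malignant.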